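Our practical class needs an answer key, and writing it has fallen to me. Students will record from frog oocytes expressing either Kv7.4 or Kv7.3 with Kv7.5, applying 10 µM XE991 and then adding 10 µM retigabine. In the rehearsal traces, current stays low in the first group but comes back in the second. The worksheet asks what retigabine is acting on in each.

Students will probably propose a native oocyte channel, since the blocker is still there. I want them to ask first how much each expressed channel was inhibited.

They can estimate the surviving fraction as u = 1/(1 + concentration/IC50). An IC50 of a few micromolar leaves little Kv7.4 current, and retigabine does little to restore it. For Kv7.5, about 60 µM gives u = 0.86. That tends to overstate what remains, so measured values take priority. For the heteromer I expect around half.

Next they should multiply u by the enhancement from retigabine alone at the same test voltage. Half the current, doubled, is back at baseline, and greater enhancement takes it higher. No extra channel is required.

Before I put that in the key, I should verify it, because labs have not all seen the same thing and potency may differ in oocytes. I will measure steady inhibition in both groups, try uninjected oocytes, and repeat with more XE991. Recovery that outlasts almost total block would make me reconsider.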